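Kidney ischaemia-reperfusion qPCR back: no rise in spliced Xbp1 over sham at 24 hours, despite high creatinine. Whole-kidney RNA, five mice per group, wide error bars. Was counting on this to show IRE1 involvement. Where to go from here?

My best bet is that you missed the peak. Xbp1 splicing tends to rise within hours of reperfusion and can subside by 24 hours, while creatinine is still high. Your result leaves IRE1 involvement open, and I'd consider three explanations, in this order.

1. The sampling was too late. Check your existing cDNA for the XBP1s targets Dnajb9 and Edem1, which may outlast splicing. A rise would support earlier activation, although only a time course will settle it.

2. Whole kidney diluted the signal. Injury concentrates in the proximal tubules of the outer medulla, and necrotic cells contribute little intact RNA. Dissect the corticomedullary region next time. If you have fixed tissue, try in situ hybridisation for Dnajb9 alongside KIM-1 staining.

3. Variability hid a modest change. Plot each mouse's splicing against creatinine and Havcr1, and check RNA integrity and reference gene stability, since Gapdh and Actb can shift after injury. Express spliced relative to total Xbp1, and confirm with primers flanking the intron on a 3% gel. If injury itself varies, standardise clamp time and hold core temperature at 36.5 to 37 °C.

Do those checks first, then collect at 2, 6 and 24 hours with time-matched shams. Six to eight mice per group is a reasonable start, adjusted for your observed variance. Include kidney taken about six hours after tunicamycin (1 mg/kg intraperitoneally) as a positive control, and freeze tissue immediately for both RNA and protein. If that control fails, fix the assay before interpreting anything.

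If early, dissected samples stay flat with a working control, look at PERK signalling through phospho-eIF2α, ATF4 and CHOP. If splicing rises, you have shown activation. Showing that IRE1 affects the injury will take an RNase inhibitor such as MKC8866 or a tubule-specific knockout, with creatinine and histology as outcomes.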